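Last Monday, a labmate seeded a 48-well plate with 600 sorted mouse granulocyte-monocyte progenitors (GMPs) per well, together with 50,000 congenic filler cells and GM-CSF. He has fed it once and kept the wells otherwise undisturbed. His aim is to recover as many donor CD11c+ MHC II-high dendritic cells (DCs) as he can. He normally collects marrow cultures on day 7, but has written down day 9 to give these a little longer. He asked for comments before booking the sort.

His setup is sound, but he should allow three weeks. Day 7 works for DCs from monocyte-dendritic cell progenitors. Those from GMPs reach their maximum after the second week, so on day 9 he would be ending the culture before most had formed.

He should keep swapping half the medium for fresh GM-CSF medium every three to four days and aim for days 16–21. That window is an estimate from one laboratory, which he can check by sacrificing replicate wells on days 7, 14, 17 and 21. For each, he should multiply the live count by the donor fraction and by the proportion of donor cells that are DCs. The largest absolute number marks the best day, even if the percentage climbs afterwards. Few DCs at the first count would be normal.

At harvest, he should gently pipette off the loose cells and sort live, donor-marked, CD11c+ MHC II-high events. Most should stain for CD32b, provided his CD16/32 blocking antibody does not hide it.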